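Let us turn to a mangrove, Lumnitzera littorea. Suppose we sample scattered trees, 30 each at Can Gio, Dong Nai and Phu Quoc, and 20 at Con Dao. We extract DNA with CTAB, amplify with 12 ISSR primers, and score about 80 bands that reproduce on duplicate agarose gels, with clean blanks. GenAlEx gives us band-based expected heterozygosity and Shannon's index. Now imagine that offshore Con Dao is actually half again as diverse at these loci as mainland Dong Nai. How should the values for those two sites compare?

Expected heterozygosity and Shannon's index are calculated from frequencies at each band and then averaged across bands. We might worry that 20 trees reveal fewer variants than 30, but the variants missed are mostly rare and contribute little to either measure. The downward bias in heterozygosity is roughly 3 to 5% with 20 trees and 2 to 3% with 30, leaving a gap of only a point or two against a true difference of 50%. With about 80 reproducible bands, sampling scatter is also unlikely to reverse the order. We should therefore find Con Dao clearly higher on both measures, with heterozygosity roughly one and a half times that of Dong Nai.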